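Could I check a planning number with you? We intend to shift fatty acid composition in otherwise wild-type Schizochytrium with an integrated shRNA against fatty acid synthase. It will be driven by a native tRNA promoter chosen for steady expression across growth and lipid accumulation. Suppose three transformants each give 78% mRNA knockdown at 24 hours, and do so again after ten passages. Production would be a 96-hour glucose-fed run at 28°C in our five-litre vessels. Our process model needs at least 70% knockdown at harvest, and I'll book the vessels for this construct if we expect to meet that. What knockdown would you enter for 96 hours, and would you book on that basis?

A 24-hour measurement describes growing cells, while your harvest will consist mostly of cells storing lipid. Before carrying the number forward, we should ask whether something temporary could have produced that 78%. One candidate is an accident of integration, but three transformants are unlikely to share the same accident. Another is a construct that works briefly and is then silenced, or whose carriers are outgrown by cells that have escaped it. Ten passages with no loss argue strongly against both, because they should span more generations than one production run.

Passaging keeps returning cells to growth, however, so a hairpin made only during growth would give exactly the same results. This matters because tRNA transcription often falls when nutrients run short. Once transcribed, each hairpin has to be diced and loaded into a silencing complex, which must then find and cut the message. Your choice of promoter makes a fall in transcription less likely, but do the later steps keep pace in a four-day-old cell? Neither measurement looks at one. Surviving message need only rise from 22% to above 30% of the control for the plan to fail.

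No argument from the construct's design can settle how far it will rise. Experimental results in this organism suggest that shRNA knockdown generally wanes as the culture ages, even from promoters that look steady. Its lack of an RNA-dependent RNA polymerase may be responsible, but that remains uncertain. For planning, expect the surviving message to reach around 40%. This is a rough rule with limited backing, and individual constructs will differ.

Enter about 60% knockdown at 96 hours and hold off booking, as you are likely to fall below 70%. Take the three transformants and the parent through 96 hours in fed flasks, and replace the estimate with that measurement.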